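Plenty of fuel is no guarantee of an adequate diet. Stretch an isolated mouse muscle in buffer containing glucose and amino acids, and its growth signalling responds, but you detect no extra protein synthesis. In complete medium you get both, though nobody knows which ingredient matters.

Or take mouse pups separated from their mothers and weaned early. On recovery gel, which is poor in protein and vitamins, they grow badly and look stressed. On moistened chow they are nearly normal. In each case, what looks like biology may be a gap in the menu.

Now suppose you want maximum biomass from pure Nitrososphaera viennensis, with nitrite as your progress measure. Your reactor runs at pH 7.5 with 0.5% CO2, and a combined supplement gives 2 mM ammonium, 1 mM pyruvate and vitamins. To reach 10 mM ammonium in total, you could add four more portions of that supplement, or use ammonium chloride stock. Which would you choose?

Notice that one option raises the energy supply alone. Anything consumed alongside it then runs out early, and production falls short. Ammonium chloride is your gel or simple buffer, and the supplement is your chow. Nitrite, like the muscle's signalling, can reassure you falsely: it can keep rising after cell division stops, so you would overestimate your harvest.

Unlike the muscle physiologist, you have a specific ingredient to protect. Pyruvate is used up scavenging peroxide, probably the reason that growth needs more of it as ammonium rises. The working rule is at least one mole per two of ammonium, feeds included. So choose the combined supplement, which brings you to 5 mM, and count the cells before you harvest.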